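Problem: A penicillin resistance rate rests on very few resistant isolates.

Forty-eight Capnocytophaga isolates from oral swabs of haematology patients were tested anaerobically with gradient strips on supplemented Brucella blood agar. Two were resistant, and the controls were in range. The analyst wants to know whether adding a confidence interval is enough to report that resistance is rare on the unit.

Gradient strips tend to give lower penicillin minimum inhibitory concentrations (MICs) than reference agar dilution for anaerobically grown Capnocytophaga, even on the right medium. Half or more of the resistant isolates may pass as susceptible. A confidence interval describes sampling error and leaves this bias untouched.

To resolve the problem, work through these steps.

1. Retest the 46 apparently susceptible isolates, or a random sample of them, by agar dilution. This matters most, because any missed resistance is in that group. Confirm the two resistant isolates alongside them.
2. Prepare doubling dilutions of penicillin spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Apply about 100,000 colony-forming units per spot, and include reference strains.
3. Read after 48 hours of anaerobic incubation, extending only if drug-free controls grow poorly. Interpret both methods with one breakpoint.
4. Check that at least 90% of paired MICs lie within one doubling dilution and at least 90% of categories match. Note whether mismatches merely straddle the breakpoint.
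5. Divide false-susceptible results by reference-resistant isolates to obtain the very major error rate, which should be at most 3%. Dividing by all isolates disguises the failure. If you sampled, first scale the misses up to the whole susceptible group.
6. Report the agar dilution rate. For a sample, use p + (1 − p)q, where p is the confirmed strip-resistant fraction and q is the fraction of retested susceptible isolates that prove resistant.

If agar dilution is unavailable, cross-check with a nitrocefin beta-lactamase test, remembering that a negative result cannot exclude resistance. Give the strip count, percentage and interval, and state that susceptible results were unconfirmed and the true frequency may be substantially higher.

Do not simply double the rate. The evidence on the size of the bias is thin, and only paired testing will show it for your isolates.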